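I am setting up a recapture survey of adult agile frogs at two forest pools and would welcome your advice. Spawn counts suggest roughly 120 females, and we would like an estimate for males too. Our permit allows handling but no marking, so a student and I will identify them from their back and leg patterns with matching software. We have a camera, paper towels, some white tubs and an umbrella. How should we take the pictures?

Photograph each frog briefly submerged in one of your tubs, with your student holding its ankles and gently guiding the hind legs backwards. Use just enough clean, amphibian-safe water to cover it. Repeat the pose every time, without twisting the legs, pulling them straight or covering their bars. Shoot square to the back, beneath the umbrella, with no flash.

Towels and shade alone leave shadows from the skin's contours, and these confuse the software. Water largely eliminates them, along with the sheen, and the hold keeps otherwise folded markings in view, so the right frog ranks first more often.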